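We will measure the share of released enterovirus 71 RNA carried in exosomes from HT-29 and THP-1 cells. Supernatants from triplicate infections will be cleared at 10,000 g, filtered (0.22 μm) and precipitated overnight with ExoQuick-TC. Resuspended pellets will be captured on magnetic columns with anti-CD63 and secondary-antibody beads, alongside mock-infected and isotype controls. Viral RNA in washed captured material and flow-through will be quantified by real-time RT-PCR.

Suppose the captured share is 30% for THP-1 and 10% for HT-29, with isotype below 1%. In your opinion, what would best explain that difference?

Let's start with what the PCR sees: any viral RNA retained on the column, whether naked, in a capsid or inside a vesicle. Free virions, at about 30 nm, pass the filter and can precipitate with ExoQuick, so our pellet will be a mixture. But if no viral RNA were associated with exosomes, those virions should stick about equally to anti-CD63 and isotype columns. We have under 1% against 10% and 30%, so simple carryover cannot explain the gap. A matched isotype also argues against Fc receptors on THP-1 vesicles driving capture.

Could virions ride on the outside of vesicles? The isotype would miss that, and RNase alone would too, since capsids protect RNA. To erase the difference, surface passengers would need to supply about two thirds of the THP-1 signal after washing. Some binding is plausible, but nothing here points to that much. Adding purified virions to mock supernatants before precipitation would measure it.

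We also depend on CD63 capture being comparable. Both lines release CD63-positive vesicles, and HT-29 recovery would have to be threefold worse to account for everything. Checking the flow-through for CD63 would reveal column saturation, though not CD63-negative carriers.

Our best explanation is therefore a real difference in exit route: THP-1 cells release a larger share of viral RNA with CD63-positive exosomes, while HT-29 cells release more as free virions, plausibly through more productive, lytic infection. These are shares of the precipitated RNA, so HT-29 could release just as much exosomal RNA, diluted by more free virus. Absolute copies per cell, alongside viability, would distinguish greater packaging in THP-1 from greater lysis in HT-29.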